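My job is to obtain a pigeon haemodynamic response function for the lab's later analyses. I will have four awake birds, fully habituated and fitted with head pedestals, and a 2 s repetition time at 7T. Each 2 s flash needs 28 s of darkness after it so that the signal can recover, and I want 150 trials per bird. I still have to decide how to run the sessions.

The spacing that suits the signal leaves the subject with almost nothing happening for over an hour. Any relaxed animal left idle that long may fall asleep, and an average across waking and sleeping describes neither. Pigeons accustomed to restraint are known to nod off with their eyes closed. My curve would probably come out too shallow, though I can't say how much, and we would carry a poorly determined fit into every later project. Pruning trials might leave me little to fit.

So I'll pay the birds in water simply for being there, which hands-on experience suggests keeps them attentive. Once ethics approval is in place, their water comes out the night before and goes back after the scan. Two pumps will fill and empty a cup at the beak tip, making about 0.2 ml available for 1 s during each flash. My instinct is to forbid swallowing in a magnet, but a rigid pedestal with a free lower jaw keeps head motion negligible. I'll label the function as light plus water, since regression can't split events that always coincide. To keep the reward's contribution in view, I'll log the jaw with a piezoelectric sensor, and I'll fit only the primary visual signal from the entopallium.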